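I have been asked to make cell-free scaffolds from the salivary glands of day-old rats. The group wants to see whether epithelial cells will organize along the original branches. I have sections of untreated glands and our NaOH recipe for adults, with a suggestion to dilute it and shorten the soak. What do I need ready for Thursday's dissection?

Weaker alkali alone may not save those branches. Matrix this young probably relies on its cells for support, and can cave in even when they are extracted gently. I need to strengthen it before anything ruptures a membrane.

So my first tube will hold freshly dissolved EDC hydrochloride, 0.96 mg/mL (5 mM), in 0.1 M MES at pH 4.7. Glands go straight in for five minutes at room temperature. EDC links carboxyls to amines, so I must keep Tris and EDTA out.

Then I can extract with acetone (two hours, one change), 10 mM NaOH (just until clear, perhaps twenty minutes) and DNase I (about 500 U, two hours, 37°C), always rocking and rinsing in ultrapure water after each bath. Three days in PBS with penicillin and streptomycin and four hours in medium precede seeding.

These are mouse pancreas conditions, so I'll check laminin continuity against native and uncrosslinked glands. I'll choose the lightest crosslink that keeps branches open yet lets nuclei, cytoplasm and E-cadherin wash out. Cells seeded on top may mostly stay outside.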